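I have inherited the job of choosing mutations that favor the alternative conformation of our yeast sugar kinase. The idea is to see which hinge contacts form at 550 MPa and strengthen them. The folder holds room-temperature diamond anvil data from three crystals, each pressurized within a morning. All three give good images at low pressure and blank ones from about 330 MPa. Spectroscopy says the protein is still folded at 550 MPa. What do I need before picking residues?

I need a structure beyond the switch, and those blank images don't rule one out. Hurried compression may have scrambled the lattice into mixed conformers, and I can't trust it to heal at 550 MPa. The waiting should come first. I'll rest a fresh crystal for 12–16 hours around 220 MPa, two-thirds of the failure pressure, provided volume still falls linearly there. Even if the spots fade somewhat, I'll then recheck pressure, climb, and collect once things settle. Precedent is slim, so I'll see whether it diffracts before ordering primers.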